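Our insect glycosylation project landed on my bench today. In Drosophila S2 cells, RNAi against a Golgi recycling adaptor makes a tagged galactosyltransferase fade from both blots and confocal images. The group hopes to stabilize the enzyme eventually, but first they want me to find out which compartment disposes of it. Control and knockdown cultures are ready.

Most people would start with overnight bafilomycin and a microscope. Yet that can strand rescued enzyme in the Golgi, apparently by preventing departure, and conceal its usual destination. I cannot assume fly cells are exempt.

Instead, I'll purify lysosomes from bafilomycin-free control and knockdown cultures, each with and without 24 hours of E64d, leupeptin and pepstatin A. Without those inhibitors, digestion might leave almost nothing to detect. I'll blot for intact enzyme and the small pieces that imaging can overlook. Enrichment after knockdown, relative to a lysosomal membrane marker, would indicate delivery. Blank lanes would settle nothing.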